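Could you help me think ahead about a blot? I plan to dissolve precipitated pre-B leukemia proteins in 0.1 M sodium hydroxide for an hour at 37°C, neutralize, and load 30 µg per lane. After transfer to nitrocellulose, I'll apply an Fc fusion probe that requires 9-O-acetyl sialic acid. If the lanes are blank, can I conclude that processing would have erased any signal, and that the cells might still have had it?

Claims that processing erases a signal are often too gloomy, because the little that a detector needs may persist. Bacterial DNA in ethanol-preserved milk, for example, can unaccountably survive a digestion that removes host DNA. In neutral lysates of your cells, protein-bound 9-O-acetyl sialic acid can get through blotting, and even antibodies against the lipid 9-O-acetyl-GD3 detect protein bands.

But the recognized feature must itself stay intact. The 9-O-acetyl group is an ester, which an hour in warm sodium hydroxide hydrolyzes, and your probe cannot bind without it. Your interpretation is therefore right. Record a blank as the expected consequence of this preparation, and draw no conclusion from it about O-acetylation in the living cells.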